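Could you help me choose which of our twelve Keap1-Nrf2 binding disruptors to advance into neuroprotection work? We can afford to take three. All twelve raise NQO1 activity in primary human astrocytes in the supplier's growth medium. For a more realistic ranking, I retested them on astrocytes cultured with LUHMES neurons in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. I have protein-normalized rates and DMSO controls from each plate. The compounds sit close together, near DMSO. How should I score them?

A shortlist drawn from these plates would probably rank noise and discard good compounds. Advanced DMEM/F12-based medium can activate astrocytic Nrf2 so strongly that Keap1-directed compounds add nothing. Your DMSO wells share that activation, so dividing by them hides it, and more plates will not bring the response back. Establish a usable medium before scoring anything.

1. Seed astrocytes alone at your co-culture density. Compare growth medium, your neuronal medium and Neurobasal/B-27, keeping the time in medium the same as in your screen.
2. Give each group DMSO or 10 nM CDDO-Me for about 30 hours. Measure NQO1, checking that the fastest rates are within the linear range.
3. Calculate B as DMSO activity in each medium divided by DMSO activity in growth medium. Calculate F as treated over DMSO within each medium. With a fixed ceiling, expect F to be roughly the growth-medium F divided by B. High B with F near 1 points to saturation.
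4. Confirm that Nrf2 siRNA abolishes the elevated baseline and non-targeting siRNA leaves it intact, since other pathways also regulate NQO1.
5. If the response is saturated, replace the base. Dropping cAMP or GDNF is unlikely to help, because the rise needs neither, and the responsible ingredient is unknown.
6. Take forward a medium with B near 1 and F preserved. Neurobasal/B-27 is the leading candidate, although its support is limited to astrocytes alone in a version with 20 mM added KCl. Verify that your neurons differentiate and that the co-culture responds, then use that effect and its variance to size the repeat screen.

Choose your three from the repeat. Keep the qualified medium for the protection assays too, since a high Nrf2 baseline might make untreated astrocytes look unusually protective, though that possibility is untested.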